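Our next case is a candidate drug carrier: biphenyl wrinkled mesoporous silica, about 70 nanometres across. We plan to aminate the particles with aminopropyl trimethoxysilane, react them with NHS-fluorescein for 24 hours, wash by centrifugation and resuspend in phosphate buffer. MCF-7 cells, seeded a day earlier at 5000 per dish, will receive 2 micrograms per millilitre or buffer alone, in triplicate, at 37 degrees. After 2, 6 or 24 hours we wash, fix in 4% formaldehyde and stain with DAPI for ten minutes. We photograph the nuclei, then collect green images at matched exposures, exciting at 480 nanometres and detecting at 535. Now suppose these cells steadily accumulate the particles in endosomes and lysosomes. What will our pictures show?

The signal depends first on the dye staying with the particles. Aminosilane linkages can hydrolyse, and dilute silica slowly dissolves in warm medium, so some fluorescein may be shed and washed away. However, the biphenyl framework should resist dissolution better than ordinary silica, and most of the label would have to go to hide steady uptake.

The particles then reach compartments at roughly pH 4.5 to 6, where fluorescein is much dimmer. That would matter in live cells, but fixation stops the proton pumps and lets the compartments equilibrate with your buffer. The quenching is reversible, so fluorescence should recover in a neutral mounting medium while the particles stay trapped.

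Fixed cells also have some green autofluorescence. It would have to rival vesicles packed with labelled particles to mislead you, which is unlikely, and your buffer-only dishes at matched exposure will show its level.

You should see blue nuclei with green cytoplasmic spots, sparse at 2 hours, clearer at 6, and brightest and most numerous at 24, often clustered around the nucleus. The spots will represent particle-containing vesicles, since individual 70 nanometre particles cannot be resolved. Controls should show only faint background.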